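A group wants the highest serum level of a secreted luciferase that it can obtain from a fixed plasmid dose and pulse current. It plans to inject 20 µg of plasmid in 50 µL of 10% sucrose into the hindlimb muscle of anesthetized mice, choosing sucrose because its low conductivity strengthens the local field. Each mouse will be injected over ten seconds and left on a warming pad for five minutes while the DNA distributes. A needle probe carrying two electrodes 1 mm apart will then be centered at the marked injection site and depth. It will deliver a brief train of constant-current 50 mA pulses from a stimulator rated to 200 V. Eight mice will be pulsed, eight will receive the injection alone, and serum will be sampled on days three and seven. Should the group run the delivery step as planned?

At a fixed current, the local electric field rises as conductivity falls, so the reasoning behind sucrose is sound. A 10% solution is close to isotonic, making osmotic injury a minor concern. The injection-only group accounts for uptake of naked DNA, and days three and seven are reasonable times to detect a secreted reporter. Centering the probe at the marked site and depth should place a 1 mm gap within a 50 µL injection.

The benefit, however, depends on the conductivity between the electrodes at the moment of pulsing. The injected fluid spreads between fibers in thin layers, in contact with salty interstitial fluid and perfused capillaries. Small ions diffuse at roughly a thousandth of a square millimeter per second, which carries them close to a millimeter in five minutes. Even a perfectly spherical depot would have a radius of only 2.3 mm, and thin layers would exchange far faster. Plasmid moves very slowly through muscle, so it is distributed mainly by the injection itself and gains little from the wait.

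The pause therefore lets salt return while doing little for the DNA. The stimulator would still deliver 50 mA, but at a lower voltage and with a weaker field. Pulsed mice could easily outperform the unpulsed group, so the experiment would appear successful without revealing that much of the intended advantage had been lost.

Earlier pulsing does mean a higher resistance. The stimulator can sustain 50 mA only up to 4 kΩ, and voltages near its limit across so small a gap could damage fibers. Mixing with tissue fluid during injection should lower the load, but the actual value depends on electrode dimensions and needs measuring.

The loss of field during the wait is very likely, although its cost in luciferase is uncertain. The group should drop the five-minute pause, have the probe ready, and pulse within seconds of finishing the injection, first confirming in a pilot animal that the full current is delivered below the voltage limit without evident tissue injury.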